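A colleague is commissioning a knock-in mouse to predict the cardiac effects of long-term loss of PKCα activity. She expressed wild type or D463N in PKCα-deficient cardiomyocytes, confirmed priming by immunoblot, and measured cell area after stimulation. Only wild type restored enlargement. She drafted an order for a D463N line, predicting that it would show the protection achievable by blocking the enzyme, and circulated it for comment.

**Review**

The order should wait, because any protection in this mouse could reflect either absent catalysis or altered conformation. Priming does not separate them. D463N has an ATP dissociation constant over a thousand times normal and abnormal cellular regulation. D463H, no more active, has one about a hundred times normal and preserves or heightens wild-type behavior. The two could yield quite different animals.

The most useful step is to repeat the cell-area experiment with both alleles, wild type and vector, equalizing protein abundance. Add ATP and ADP binding curves. Because the cell evidence is narrow and other laboratories' findings are inconsistent, test regulation in cardiomyocytes directly. Apply 500 nM PMA for 0, 4 and 24 hours, then assess dephosphorylation, degradation and solubility in 1% Triton X-100.

Should D463H restore enlargement, her prediction is in doubt, and she should look for overshoot at endogenous levels to assess a bypass. Should both fail, with one regulated normally, she should corroborate with acute inhibition and favor that allele. Any animal plan must allow for D463H being a gain-of-function allele that can cause tumors.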